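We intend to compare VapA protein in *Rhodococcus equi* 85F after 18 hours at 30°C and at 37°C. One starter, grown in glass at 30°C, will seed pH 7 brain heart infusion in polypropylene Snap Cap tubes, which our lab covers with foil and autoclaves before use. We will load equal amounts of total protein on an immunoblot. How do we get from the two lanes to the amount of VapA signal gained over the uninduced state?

Within the blot's linear range, each lane's signal is background plus a term proportional to VapA: S = b + kV. Subtracting gives S₃₇ − S₃₀ = k(V₃₇ − V₃₀).

This difference captures the full induction provided that V₃₀ is negligible. Some untreated plastic tubes break that condition by inducing VapA at 30°C, which is why references normally belong in glass. These Snap Cap tubes, however, are autoclaved, and autoclaving eliminates their induction of the protein.

Hence V₃₀ ≈ 0, and the difference reduces to kV₃₇. Read the 30°C lane as uninduced and subtract as usual.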